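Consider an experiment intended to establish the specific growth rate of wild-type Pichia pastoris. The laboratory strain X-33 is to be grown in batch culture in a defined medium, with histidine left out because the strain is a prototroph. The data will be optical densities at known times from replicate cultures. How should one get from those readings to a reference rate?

Within the instrument's linear range, blank-corrected OD is proportional to biomass. During exponential growth, biomass X obeys dX/dt = μX. Allowing for a lag of length L gives the approximation

ln OD(t) = ln OD(0) + μ(t − L).

The slope after the lag is therefore μ, and the doubling time is ln(2)/μ. A low reading at one time could reflect either a smaller μ or a larger L, so sampling must be frequent enough to resolve both.

Both quantities belong to a particular strain in a particular medium. Without supplied histidine, cells must make all that they use. Prototrophy shows that they make enough to grow, which leaves open whether they grow at full speed.

X-33 does not do so in synthetic complete medium lacking histidine. Its shortfall is greatest on the first day and persists overall, although the division between L and μ is unresolved. Its His4 C557G substitution may explain this. The effect is not established in minimal medium without amino acids, or in defined glycerol or methanol media.

It follows that you should measure the response in your own recipe. Grow replicates with and without histidine and calculate

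Δμ = μ(with histidine) − μ(without histidine),

along with the corresponding change in lag.

A supplement might help any strain, so obtain the same differences for the ancestor Y-11430, judging each against replicate scatter. If only X-33 improves, it has its own histidine limitation. If the improvements match, suspect a general nutritional effect. If neither improves, no limitation is detectable. Because the necessary dose is unknown, test a higher one too, and do not assume that supplemented growth is maximal.

Finally, changing the medium leaves X-33's more than 70 other mutations in place. Take the lineage's wild-type rate from Y-11430. For X-33's own rate, supply histidine unless the comparison shows no benefit, and report the strain and supplement.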